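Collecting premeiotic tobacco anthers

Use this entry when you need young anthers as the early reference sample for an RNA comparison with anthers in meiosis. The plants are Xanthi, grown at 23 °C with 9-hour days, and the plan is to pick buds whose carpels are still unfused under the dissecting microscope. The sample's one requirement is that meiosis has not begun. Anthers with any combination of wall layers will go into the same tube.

Carpel appearance causes trouble in these plants when it is used to decide whether a tapetum is present. The inner tapetum forms while the tips are still unfused, so a pistil at Koltunow stage −6 can sit among stage −5 anthers. This collection accepts any wall layers, however, and both stages come well before meiosis. The ordinary selection is therefore sound.

1. Label and chill RNase-free tubes, and clean the forceps and needles. Very small anthers dry quickly, so everything should be ready before you cut a bud.

2. Take young buds from several plants at a consistent time of day. This keeps a single plant or a daily expression rhythm from dominating the comparison.

3. Remove the sepals and petals under the dissecting microscope, working on one bud at a time. You need a clear view of the top of the pistil and a short delay before freezing.

4. Keep buds with a visible gap between the carpel tips. Fusion precedes anther meiosis, so these buds meet the requirement. Skip any that are damaged or hard to see, since another bud costs little.

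5. Detach the anthers and freeze them at once in liquid nitrogen. Leave behind petal and pistil fragments, which would contribute their own RNA.

6. Build each replicate from a separate set of plants and store the tubes at −80 °C. Independent pools let you estimate biological variation.

7. Label the tubes "premeiotic anthers, carpels unfused" and add the growth conditions. That description tells later users exactly what was selected.

Sectioning each bud would not change which anthers qualify. Collect by the open carpels and proceed to extraction.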